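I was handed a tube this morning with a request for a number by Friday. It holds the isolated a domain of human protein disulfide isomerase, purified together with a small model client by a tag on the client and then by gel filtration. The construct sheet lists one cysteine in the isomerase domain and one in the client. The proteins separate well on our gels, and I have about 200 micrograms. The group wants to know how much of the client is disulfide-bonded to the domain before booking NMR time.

My first thought is to block with N-ethylmaleimide (NEM) and run a nonreducing gel. With an isomerase, though, I should ask whether the bond will survive that. A normal active site has two cysteines. The first holds the client, while the second can apparently stay buried, escape NEM and break the link as the protein unfolds. The gel then reads far too low, and I would need a mutant lacking the second cysteine to interpret it.

Could that happen in this tube? Each chain has only one cysteine, so a linked pair uses both in the bond. No thiol remains inside the complex to attack it. Unlinked chains may carry free thiols, but routine blocking is meant for those. The usual assay will do, and there is no resolving cysteine to mutate.

I will treat an aliquot with 20 mM fresh NEM for 10 minutes at room temperature and divide it in half. One half gets nonreducing SDS buffer, and the other gets SDS buffer with reducing agent in excess over the NEM. Both go to 95°C for 5 minutes.

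Then I will load equal amounts, leaving empty lanes between them so that reductant does not diffuse into the nonreduced sample. A twofold dilution of each will tell me whether the stain is in its linear range.

After subtracting background, I will measure the client monomer in both lanes and calculate the linked fraction as 1 − (nonreduced intensity ÷ reduced intensity). I will also check that the upper band runs near the combined mass and disappears on reduction, and that no client homodimer is contributing to the loss of monomer.

I will repeat this on separate aliquots and report the mean and spread as the linked fraction. If it is low, I will tell the group that the preparation is incompletely linked.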